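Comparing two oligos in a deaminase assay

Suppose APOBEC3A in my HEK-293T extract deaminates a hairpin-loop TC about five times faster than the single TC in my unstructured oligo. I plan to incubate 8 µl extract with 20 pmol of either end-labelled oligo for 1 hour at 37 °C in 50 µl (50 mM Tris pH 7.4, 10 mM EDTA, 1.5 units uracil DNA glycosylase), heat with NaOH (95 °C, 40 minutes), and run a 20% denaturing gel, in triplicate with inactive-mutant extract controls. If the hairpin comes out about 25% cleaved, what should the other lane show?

The signal starts as a cytosine, becomes a uracil, then an abasic site, and finally a short labelled fragment. At the first step, 25% cleavage means 5 pmol of hairpin has reacted, so substrate depletion is modest. With approximately first-order kinetics, the rate constant multiplied by time is −ln(0.75), or 0.29. One fifth of that is 0.058, corresponding to 5.6% conversion.

Some uracil could be left behind at the next step, because the glycosylase can work considerably more slowly on tight loops than on unstructured DNA. That would undercount the hairpin and compress the difference. However, by a common unit definition, 1.5 units releases about 90 pmol of uracil per minute, whereas only 5 pmol needs removing in an hour. This is a nominal excess of roughly a thousandfold, and the enzyme works in EDTA. Excision would have to be hundreds of times slower to matter much, which is unlikely unless the loop is exceptionally resistant.

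Either oligo could also be lost to extract nucleases, with the unstructured one more exposed. The 10 mM EDTA suppresses the magnesium-dependent enzymes chiefly responsible, and the inactive-mutant lanes would reveal remaining degradation. Forty minutes in hot alkali should then break essentially all abasic sites, regardless of the original fold. On the denaturing gel, each molecule carries one label whether cut or intact, so product divided by total lane signal reports conversion without a length correction.

The unstructured lane should therefore show about 5 to 6% cleavage after subtraction of the inactive-mutant background. It will have a faint band at the position expected for cutting at its TC, with roughly 94% of the label remaining full length. That is about 1.1 pmol of product, against 5 pmol for the hairpin.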